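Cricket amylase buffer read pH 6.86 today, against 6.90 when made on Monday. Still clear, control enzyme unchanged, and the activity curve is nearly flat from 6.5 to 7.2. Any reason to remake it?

No, keep using it. A difference of 0.04 pH units is within ordinary calibration and temperature variation, both readings sit well inside the flat part of your activity curve, and the unchanged control shows that the assay is working.

Store it capped in the fridge and bring it to assay temperature before use. Remake it if it turns cloudy, the pH keeps moving in one direction by more than about 0.1, or the control activity shifts.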